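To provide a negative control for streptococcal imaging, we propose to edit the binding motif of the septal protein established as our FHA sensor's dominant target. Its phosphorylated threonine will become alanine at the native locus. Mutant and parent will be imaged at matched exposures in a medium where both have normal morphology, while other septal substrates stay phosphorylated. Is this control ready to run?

At first sight, this is another attempt to detach a binder with a tiny edit to a large partner. Such edits can disappoint when the essential anchor survives. Changing the residues around a phosphothreonine can leave an FHA sensor on its target, probably helped by contacts elsewhere or by a plentiful supply of that site.

Here, however, the edit removes the anchor. Alanine cannot be phosphorylated, and this substitution in the dominant target abolishes septal localization in this system, even while other substrates keep their phosphates. No phosphorylated site remains there for a second contact to reinforce.

I recommend proceeding as written. Confirm the allele by sequencing, image it beside the parent, and use its septum-to-cytoplasm ratio as the baseline for recruitment.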